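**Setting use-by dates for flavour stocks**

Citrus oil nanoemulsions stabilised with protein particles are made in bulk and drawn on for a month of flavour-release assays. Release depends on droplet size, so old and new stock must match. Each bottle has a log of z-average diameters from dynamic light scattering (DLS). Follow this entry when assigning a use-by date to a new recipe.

1. **Treat an unchanging log as inconclusive.** Citrus oils are slightly water-soluble and can ripen, and the z-average may miss weeks of broadening. That behaviour is known from only a few copolymer systems, so test it for each protein recipe.

2. **Measure replicate aliquots in the analytical centrifuge on preparation day and weekly.** Larger droplets cream faster, which separates sizes that DLS blends together.

3. **Turn each creaming velocity v into a diameter.** Use d = √[18ηv/(Δρa)], with aqueous viscosity η, density difference Δρ and centrifugal acceleration a. Ignoring the protein shell's density biases sizes but still allows comparison over time.

4. **Plot each volume-weighted cumulative distribution over the fresh one.** Examine the standard deviation above all, since spread may be more sensitive than the mean. Look also for a coarse tail or second population.

5. **Set the date at the last week that matches fresh stock within replicate scatter.** Later stock may release flavour differently.

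6. **Log DLS polydispersity too.** A definite increase warns of broadening even when the centrifuge is unavailable.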